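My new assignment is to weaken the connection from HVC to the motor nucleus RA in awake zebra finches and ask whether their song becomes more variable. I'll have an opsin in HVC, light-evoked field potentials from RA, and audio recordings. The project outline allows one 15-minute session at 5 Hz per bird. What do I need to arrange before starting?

Above all, I need evidence that this train weakens the response in awake finches. The outline assumes it does, but the same slice-derived dose in awake mouse orbitofrontal cortex leaves striatal responses much like those of controls. So does theta-burst, and neither failure is explained.

That doesn't condemn our plan. Related protocols work in other pathways in awake mice, and labs don't all get the same results.

I'll therefore arrange two groups on one timetable, one receiving induction and the other just test pulses. Both get half an hour of probing at 0.2 Hz before and after. Each bird contributes one electrode-averaged change, and I'll calculate a confidence interval for the group difference. Even a convincing drop could reflect excitability or the opsin, so I'd examine evoked HVC spiking before describing it as synaptic.

If the estimate is loose, I'll add birds. If the groups plainly match, I'll verify that the response can change and try another pattern. My first candidate is two five-minute 60 Hz blocks separated by 14 minutes, which strongly depress the mouse response but need testing here. I'll take whichever protocol gives clear, lasting depression into the song experiment.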